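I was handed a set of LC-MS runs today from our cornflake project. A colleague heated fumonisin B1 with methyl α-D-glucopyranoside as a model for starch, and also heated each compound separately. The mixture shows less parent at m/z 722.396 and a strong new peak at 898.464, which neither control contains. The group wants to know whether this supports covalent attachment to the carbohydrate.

My first thought is whether I need to repeat this with real starch and α-amylase. I would for citrinin, which methyl glucoside can consume without giving identifiable conjugates. Citrinin's main conjugates also lose CO₂ as well as water, so searching for its intact ester can miss them.

But these vials contain fumonisin B1, and I have no reason to transfer citrinin's behavior to it. The model has also delivered a strong candidate right where ordinary condensation puts it:

722.396 + 194.079 − 18.011 = 898.464.

I'll proceed with the usual assignment. I'll check that the unrounded mass agrees within 5 ppm and that fragmentation gives fumonisin-derived ions. I'll also make sure the peak separates chromatographically from the parent, to exclude something formed in the ion source.

If those checks pass, I'll report a covalent conjugate consistent with an ester in this model. How much forms in actual cornflakes is a separate question. Today's question needs neither a digestion nor a revised mass list.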